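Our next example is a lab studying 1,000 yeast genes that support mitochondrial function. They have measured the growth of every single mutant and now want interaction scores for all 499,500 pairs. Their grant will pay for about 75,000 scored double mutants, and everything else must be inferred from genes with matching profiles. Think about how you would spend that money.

Most people would scatter the crosses randomly, but that leaves little for matching profiles. Two genes need jointly measured partners, and those dwindle as coverage squared: 1,000 × 0.15² is barely 22.

Instead, choose 76 genes at random and cross them with everything. Within the same budget, you have more than tripled the overlap. That is the likely reason a reference panel can come out ahead when half the map or more stays blank.

It has not helped everywhere, so try both designs first by repeatedly masking a comparable dense map down to your coverage.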